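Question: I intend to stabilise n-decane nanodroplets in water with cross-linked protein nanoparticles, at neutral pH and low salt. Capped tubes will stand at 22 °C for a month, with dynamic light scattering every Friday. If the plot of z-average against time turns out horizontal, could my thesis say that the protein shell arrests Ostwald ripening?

Best answer: Your argument would rest on the absence of movement in one pooled measurement. That is persuasive only if the measurement would have moved, and an average need not follow changes in the spread around it.

With copolymer particles on n-dodecane, the z-average can look steady for a month despite growth and broadening. The explanation is unknown, so I can only suspect the same of your protein shells and similarly slightly soluble oil. If it applies, you would credit the protein with stopping a process that was still running.

A horizontal line is therefore insufficient, and you need the full size distribution. Separate fresh and weekly samples by analytical centrifugation, and see whether the width, mean or coarse tail grows beyond replicate scatter. Check for rising polydispersity in your scattering data too. If the distribution changes, compare a squalane version aged alongside, which should change little if ripening is responsible.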